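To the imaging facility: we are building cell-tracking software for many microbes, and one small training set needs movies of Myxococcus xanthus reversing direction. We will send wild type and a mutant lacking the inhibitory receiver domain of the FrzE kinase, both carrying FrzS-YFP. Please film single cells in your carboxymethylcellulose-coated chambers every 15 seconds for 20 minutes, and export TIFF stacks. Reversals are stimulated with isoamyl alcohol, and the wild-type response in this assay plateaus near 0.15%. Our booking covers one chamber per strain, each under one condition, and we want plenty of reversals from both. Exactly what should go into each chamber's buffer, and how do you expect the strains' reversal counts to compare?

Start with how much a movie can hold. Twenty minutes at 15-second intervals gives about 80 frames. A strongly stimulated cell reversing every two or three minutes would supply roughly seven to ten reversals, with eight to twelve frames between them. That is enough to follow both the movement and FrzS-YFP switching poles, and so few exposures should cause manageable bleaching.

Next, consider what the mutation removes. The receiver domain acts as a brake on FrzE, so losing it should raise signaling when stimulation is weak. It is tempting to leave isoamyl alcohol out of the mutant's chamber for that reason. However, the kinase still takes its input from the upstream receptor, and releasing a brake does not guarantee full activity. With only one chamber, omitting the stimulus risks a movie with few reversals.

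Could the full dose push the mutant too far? The 0.15% plateau is stated for wild type only, and each chamber can have its own condition. So there is no need to carry that dose over to a strain whose regulation is altered. Losing the brake should make a modest dose effective, while a strong one could take signaling outside its normal working range. Reversal counts might level off there, or they might fall.

Logic alone cannot say which. The outcome has been measured for this mutant, though the evidence is thin: it usually reverses more than wild type at the same low dose, yet hardly reverses above roughly half the plateau concentration. This probably reflects excess signaling, although that is an inference.

Use calcium-supplemented TPM buffer (1 mM CaCl₂), with 0.15% isoamyl alcohol for wild type and 0.03% for the mutant. I expect plenty of reversals from both and would not promise which gives more. Giving the mutant 0.15% would risk a count close to zero. Look for pole switches in its opening frames to confirm that the dose suits your chambers.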